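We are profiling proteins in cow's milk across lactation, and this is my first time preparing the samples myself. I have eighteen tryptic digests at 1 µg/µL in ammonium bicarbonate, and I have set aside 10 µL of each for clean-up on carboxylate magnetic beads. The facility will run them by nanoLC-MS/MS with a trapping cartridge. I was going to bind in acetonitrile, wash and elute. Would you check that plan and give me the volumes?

Your plan suits these samples. The thing to check is how much peptide meets the beads. With tens of nanograms, up to about 250 ng, losses become important, and I would suggest adding a blend of polyethylene glycol sizes at 0.01–0.1% first. Your aliquots contain 10 µL × 1 µg/µL, or 10 µg. A carrier is unlikely to lengthen your identification list at that level, so use the plain procedure.

Bring each aliquot to 15 µL with water. Pipette in 6 µL of washed beads at 50 µg/µL, using equal amounts of the hydrophilic and hydrophobic types. Follow with 399 µL of acetonitrile, mix, and allow 5 minutes for binding. After 2 minutes on the magnetic rack, draw off the liquid.

Rinse the beads by resuspending them in two successive 500 µL portions of acetonitrile. Release the peptides with two 54 µL portions of 2% acetonitrile, combine these, and centrifuge for 10 minutes at 20,000 × g. Concentrate the supernatant and acidify it as the facility requests.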